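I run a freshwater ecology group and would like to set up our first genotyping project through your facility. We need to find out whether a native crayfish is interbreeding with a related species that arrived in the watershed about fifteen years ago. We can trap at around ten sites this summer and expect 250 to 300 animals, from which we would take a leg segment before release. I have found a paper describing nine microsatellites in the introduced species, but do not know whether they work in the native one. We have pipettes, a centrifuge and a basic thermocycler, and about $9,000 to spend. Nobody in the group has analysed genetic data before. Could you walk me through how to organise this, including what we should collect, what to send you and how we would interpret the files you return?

Start with a pilot, because those nine microsatellites may fail in the native species, and even nine good ones separate backcrosses poorly. With so few markers, chance allele sharing can also make pure animals look like hybrids, suggesting interbreeding where there is none. I'd favour SNPs from a service such as DArTseq or ddRAD, which needs no existing markers. Subject to quotes, allow $1,500 for the pilot, $6,000 for the main run and $1,500 for supplies and analysis help. Microsatellites are the cheaper fallback if they amplify in both species, clearly distinguish them and you mainly need first-generation hybrids. In that case, have your analyst simulate pure animals to estimate how many get miscalled, and confirm apparent hybrids with SNPs.

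Collect 20 to 30 reference animals per species from places where each lives alone, then concentrate on shared sites. Put each leg segment in ten volumes of 95% ethanol, replace it after a day and store cold. Record ID, coordinates, sex and a photograph. Clean tools between animals and disinfect gear between sites against crayfish plague. Check permits, as releasing the invader may be prohibited.

Send us tissue and a matching spreadsheet, beginning with twelve references per species, and keep backup tissue. If money is tight, archive everything and genotype about 190.

Ask for a filtered genotype table and ancestry estimates. On a PCA plot, the species should form two clusters with any hybrids between them. First-generation hybrids have half their ancestry from each and carry both species' alleles at nearly every diagnostic marker, while first backcrosses are roughly 75:25.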